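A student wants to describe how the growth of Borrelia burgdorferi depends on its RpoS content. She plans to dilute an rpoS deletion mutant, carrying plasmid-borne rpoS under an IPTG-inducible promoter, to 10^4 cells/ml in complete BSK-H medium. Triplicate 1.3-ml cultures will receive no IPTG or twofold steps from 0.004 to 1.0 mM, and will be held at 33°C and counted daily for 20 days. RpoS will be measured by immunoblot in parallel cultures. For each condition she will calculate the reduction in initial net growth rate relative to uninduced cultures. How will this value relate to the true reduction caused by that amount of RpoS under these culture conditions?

The comparison isolates RpoS provided that IPTG does nothing else of consequence. B. burgdorferi does not use it as food, and concentrations up to 1 mM are generally tolerated without an appreciable growth effect. Its osmotic contribution is well under one percent of the medium's, and its thioglycoside bond is stable at 33°C. The plasmid, repressor, any selective antibiotic, serum, tubes and daily opening are shared by all conditions. Removing a few microlitres per count changes the volume little during the initial growth period.

The uninduced reference could contain some RpoS through promoter leakage. That would shrink the measured reduction only if the leak itself slowed growth. Cells grow well in culture with either no RpoS or modest amounts, so this bias should be small, and the immunoblot would expose substantial leakage.

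Strong induction can kill these cells, which selects for mutants that no longer express functional RpoS. Such mutants could dominate by day 20. However, each tube starts with only about 13,000 cells, and rare escapees would need many doublings, at roughly 8 to 12 hours each, to affect the counts. They would mainly produce late regrowth, which an initial rate excludes.

The calculated reduction should therefore approximate the true reduction caused by that amount of RpoS under these conditions, including both slower division and death. The slope should be fitted over the early interval, with immunoblots taken at matching times. Cultures that stay below the counting limit provide a lower bound on the reduction.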